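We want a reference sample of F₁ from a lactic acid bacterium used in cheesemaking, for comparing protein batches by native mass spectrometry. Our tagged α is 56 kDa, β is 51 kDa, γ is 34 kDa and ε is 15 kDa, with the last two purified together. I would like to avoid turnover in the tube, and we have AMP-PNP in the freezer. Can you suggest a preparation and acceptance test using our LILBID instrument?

Choose the nucleotide in a small pilot before committing your protein. AMP-PNP can support the early stages of assembly yet leave you with α₂β₂γε, nearly 30% lighter than the intended reference. Incorporating the last αβ pair appears unusually sensitive to what occupies the nucleotide site. Support for this is limited and findings vary between groups, so your dairy enzyme needs its own test.

1. Prepare five mixtures of α, β and γε at 3:3:1 with 2 mM MgCl₂. Give four of them 2 mM ATP, ADP, ATPγS or AMP-PNP, and leave the fifth without nucleotide. Hold them at 4 °C for one hour.

2. Work out the targets. Your γε weighs 49 kDa and each pair adds 107 kDa, giving 156, 263 and 370 kDa. Because ε detaches readily, also mark 141, 248 and 355 kDa. Divide each by charges one to five.

3. Measure with gentle desorption in ammonium acetate containing the same nucleotide and magnesium. Lowering these gives sharper peaks but breaks up the complexes.

4. Identify the heaviest complex in each tube. Accept a condition only if it reaches three pairs. If the ATP sample lacks that species at the same settings, fix the preparation or measurement before judging the others.

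5. Examine apparent failures on a size-exclusion column, since weak complexes can survive there yet vanish from spectra. Binding of added δ is further evidence of a complete ring.

6. Compare ATPase activity with cell-assembled F₁. Reconstituted material may be a hundredfold less active or worse despite the right mass, although partial assembly makes the comparison rough.

ADP and ATPγS are your best first candidates, and ADP avoids the slow hydrolysis that ATPγS can undergo. A failure with AMP-PNP would not tell you whether rings never closed or were merely fragile, nor predict what happens when it is added to finished F₁.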